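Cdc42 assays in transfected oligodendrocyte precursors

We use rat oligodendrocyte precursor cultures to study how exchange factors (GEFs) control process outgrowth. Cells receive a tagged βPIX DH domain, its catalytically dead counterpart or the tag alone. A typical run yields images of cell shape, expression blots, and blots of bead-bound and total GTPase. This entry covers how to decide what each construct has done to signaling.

Never assume that the dead fragment is inert or inhibitory. Active non-muscle myosin II suppresses Dbl-family GEFs by binding their DH domains, and a dead domain can raise Cdc42-GTP, apparently by displacing them. The evidence is thin and inconsistent across labs, so establish whether this happens in our cultures. Steps 1 to 3 matter most.

1. Write down what binds the fragment. Soaking up a substrate or activator should lower activity, whereas soaking up an inhibitor such as myosin should raise it.

2. Normalize both fragments to the tag alone: activation = (bound/total GTPase in the sample) ÷ (bound/total in the tag control). A mutant baseline would cancel whatever the fragments share. Comparable rises at equal expression suggest a noncatalytic mechanism.

3. Immunoprecipitate endogenous βPIX and probe for myosin IIB. Use an antibody against a region outside the DH domain so that it ignores the fragment. Displacement should lower the ratio of myosin to recovered βPIX.

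4. Give control cells blebbistatin, starting at 50 µM for 30–60 minutes. This shows what GEF release does without any fragment present.

5. Assay Rac1 alongside Cdc42, because the responding GTPase depends on cell type.

6. Feed and harvest all dishes on one schedule. Growth factors can disturb the complex, and nerve growth factor transiently separates it within about ten minutes in responsive cells.

7. Check which event comes first. Active Cdc42 can itself dissociate the complex, apparently through PAK1 and myosin heavy chain phosphorylation. Test whether displacement persists with dominant negative PAK1 and whether depleting GEFs weakens activation. One knockdown may be insufficient, and these checks do not exclude every other mechanism.

Do not extend this expectation to cells where myosin holds little GEF, or to full-length dead GEFs, whose other domains can make them dominant negative.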